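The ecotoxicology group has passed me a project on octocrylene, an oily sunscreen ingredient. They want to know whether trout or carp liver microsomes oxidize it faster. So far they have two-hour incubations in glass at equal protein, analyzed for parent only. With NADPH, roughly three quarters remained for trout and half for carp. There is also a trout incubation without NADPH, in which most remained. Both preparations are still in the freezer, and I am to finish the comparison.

What I need most is a carp incubation without NADPH. Hydrophobic compounds can disappear without being metabolized, possibly onto surfaces, and preparations can differ in this by tens of percentage points. Glass and equal protein are no guarantee. Subtracting the trout control could produce every bit of the apparent carp activity, so my interim note will say that half was recovered and the fraction metabolized is undetermined. I will not attach a best guess.

The evidence for such differences is narrow, and I cannot assume their size in fish. I will measure them as follows.

1. I will set up both species with and without NADPH, in replicate, beside a microsome-free blank. If we add a recombinant fish enzyme, it gets its own pair, plus non-expressing host microsomes with NADPH.
2. I will assay parent at zero and at every sampling time, checking against the amount added to catch immediate losses. I will avoid plastic where possible and extract everything alike. An equal volume of acetonitrile may not recover what is lost.
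3. For each species separately, percent depletion will be 100 × (parent without NADPH − parent with NADPH) / starting parent. Anything inside replicate scatter goes down as unresolved.
4. If background or scatter rivals depletion, products become my main readout. With authentic standards, percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. That is a lower bound, since products may be missed or adsorbed. I will also test the stock for products already present as impurities.
5. I will sample early and compare rates only where product climbs linearly, since one preparation may stall before the other.

Finally, I will see whether products roughly cover the depletion, label any large shortfall as unexplained, and report measured and nominal concentrations together. Later runs can share a control only if the two recoveries prove equal.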